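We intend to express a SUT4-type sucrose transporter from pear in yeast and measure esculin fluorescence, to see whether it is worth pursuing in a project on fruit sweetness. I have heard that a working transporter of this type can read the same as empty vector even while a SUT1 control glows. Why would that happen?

The usual 1 mM assay can bury weak uptake in background, as is known for potato StSUT4. Fluorescence is background plus accumulated esculin, and uptake follows v/Vmax = S/(Km + S). Assume Km far exceeds 1 mM. Uptake then approximates Vmax × S/Km, which is small but grows with concentration. That assumption is likely, although slow turnover or scarce surface protein could also be responsible.

Start pear at 8 mM and pH 5, with matched empty vector and 20 mM sucrose competition. Labs' results differ, so check 1 and 8 mM once, and keep the lowest giving sucrose-sensitive uptake above background.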